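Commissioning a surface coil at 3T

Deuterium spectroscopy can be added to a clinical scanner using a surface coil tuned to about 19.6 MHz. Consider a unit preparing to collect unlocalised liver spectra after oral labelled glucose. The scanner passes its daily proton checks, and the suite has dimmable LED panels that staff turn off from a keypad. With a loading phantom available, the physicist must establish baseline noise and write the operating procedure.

The baseline should be measured with the room lighting isolated at its circuit breaker. A keypad can extinguish LEDs while their power supplies keep running. Any resulting interference appears in both lit and dark recordings, so comparing only those two can falsely clear the lighting. Proton checks sample a different frequency and cannot settle the question.

Begin by having facilities staff trace and label the breaker, which may be in the technical room. Obtain permission for operators to use it, and verify that emergency lighting, ventilation, oxygen monitoring and the intercom are unaffected.

Place the coil on the phantom and close the RF door. With transmission disabled and gain and bandwidth constant, collect noise with the panels lit, with them off at the keypad, and with the breaker off. Repeat the series to separate real effects from drift. Inspect the noise spectrum and standard deviation, along with channel covariance if an array is used.

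For each state, calculate R = σ(state) / σ(breaker off), where σ is the noise standard deviation. The fraction of SNR retained is 1/R, and compensating takes R² times as many averages. An R of 1.1, for example, would demand about a fifth more time.

Unless the keypad proves equally quiet, write isolation into every examination. Position the participant, explain that the room will be dark, shut the door and turn off the breaker even if the panels are already out. Verify that monitoring remains possible, then compare a brief noise scan with a breaker-off reference at similar loading. Remaining excess calls for checking the door seal and other powered devices. Keep the circuit off until acquisition ends, and restore it before moving the participant. Prescans and calibration phantoms need the same conditions.

This practice originated at one 7T site, and its benefit elsewhere must be measured. Where isolation makes no repeatable difference, the keypad suffices. Test again whenever the lighting is altered.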